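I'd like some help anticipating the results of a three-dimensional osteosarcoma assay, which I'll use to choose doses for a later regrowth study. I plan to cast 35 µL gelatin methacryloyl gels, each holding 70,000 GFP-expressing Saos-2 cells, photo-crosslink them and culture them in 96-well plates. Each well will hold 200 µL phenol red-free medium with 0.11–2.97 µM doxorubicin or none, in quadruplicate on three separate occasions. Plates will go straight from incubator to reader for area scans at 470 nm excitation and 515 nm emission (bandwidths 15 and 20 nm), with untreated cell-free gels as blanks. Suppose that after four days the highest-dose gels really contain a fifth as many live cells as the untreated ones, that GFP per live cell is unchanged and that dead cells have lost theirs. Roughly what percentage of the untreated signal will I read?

With a fifth as many live cells and unchanged GFP per cell, you would expect about 20% of the untreated signal after blank subtraction.

Doxorubicin could raise that, because it absorbs well at 470 nm and is absent from your blanks. However, it is a weak fluorophore that emits mainly around 560–600 nm, and your window of roughly 505–525 nm catches only its extreme edge. Molecule for molecule, I would roughly estimate it to be several thousand times dimmer than GFP there. The top dose supplies about 600 pmol per well, against perhaps a few picomoles of GFP in a brightly expressing untreated gel, so it would add only a few percentage points. It would become substantial only if your cells were dim, with untreated gels reading little above the blanks. Absorption of the excitation light by 3 µM drug is also slight.

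With a reasonably bright line, expect roughly 20%, perhaps a few points higher, which is close enough for choosing your regrowth doses.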